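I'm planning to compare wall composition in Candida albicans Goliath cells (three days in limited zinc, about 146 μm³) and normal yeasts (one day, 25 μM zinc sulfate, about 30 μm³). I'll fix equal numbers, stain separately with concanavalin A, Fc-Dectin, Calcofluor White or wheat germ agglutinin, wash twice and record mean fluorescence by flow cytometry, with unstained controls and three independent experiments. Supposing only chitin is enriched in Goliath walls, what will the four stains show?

A Goliath cell has nearly five times the volume of a normal yeast, and flow cytometry reports total fluorescence per cell. For similar shapes, surface area scales with volume to the two-thirds power, so each Goliath cell has roughly 2.9 times as much wall surface. That is a large difference, and neither equal cell numbers nor unstained controls correct for it.

All four stains should therefore be brighter on Goliath cells. Concanavalin A, which binds mannan, and Fc-Dectin, which binds exposed β-1,3-glucan, should each rise roughly threefold, assuming that stain is in excess and accessibility is unchanged. Calcofluor White, which reports total chitin, should rise by that factor multiplied by the true enrichment. Twice the chitin per unit area would give roughly a sixfold signal. Wheat germ agglutinin mainly reaches exposed chitin, so it will exceed the threefold baseline only to the extent that the extra chitin is accessible.

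Read directly, the means would wrongly suggest that every component is enriched. Subtract each population's autofluorescence, then divide by its mean surface area, estimated by microscopy of the same samples. Forward scatter is too indirect a measure of size to do this reliably. You could also measure wall intensity per unit area in confocal images. After correction, concanavalin A and Fc-Dectin should be about equal between groups, while Calcofluor White remains elevated, along with wheat germ agglutinin if chitin exposure has increased.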